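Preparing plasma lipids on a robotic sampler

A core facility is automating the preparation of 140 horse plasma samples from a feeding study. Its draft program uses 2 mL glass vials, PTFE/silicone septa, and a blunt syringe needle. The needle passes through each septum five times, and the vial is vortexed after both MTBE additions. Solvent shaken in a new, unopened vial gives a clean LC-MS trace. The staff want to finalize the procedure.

The vials are vortexed after they have been pierced, whereas the clean trace came from an undamaged septum. Successive punctures break the thin PTFE lining, and MTBE then scours the silicone beneath. The polysiloxanes it carries away give intense peaks that can weaken lipid ionization and divert fragmentation scans.

The decisive change is to fit plain PTFE discs without backing. These should lower the polysiloxane signal by about two orders of magnitude or more. Rubber-backed PTFE offers only about one, and pre-slit silicone septa probably leach as well. Replace the needle at the same time with a conical, side-port model (point style 5). A blunt tip sometimes cuts plugs from the discs, and even a conical tip can clog if it opens at the bottom.

The discs work despite remaining open after puncture, provided that vials wait at about 4°C and are handled promptly. They should not be assumed fit for storage. Ordinary injection vials can retain PTFE/silicone.

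To extract, add labeled internal standards and bring 25 µL of plasma to 800 µL in 50% methanol. Dispense 750 µL of MTBE, vortex, centrifuge, and remove about 520 µL of upper phase. Repeat with 600 µL of pure MTBE, removing about 860 µL. This second pass recovers more phospholipids and lysophospholipids, and pure solvent avoids a premix separating in the reservoir. Match the withdrawals to the observed layers, finally leaving about 100 µL of organic phase.

Experience with these closures comes from a single platform, so confirm the benefit locally. Give blanks all five punctures and both vortex steps, then compare closures using the ladder of ions 74.019 Da apart. Examine the vials for leaks and debris, and weigh them before and after the longest wait. Finish by measuring recovery, linearity, precision, and carryover, remembering that a cleaner background does not itself demonstrate more lipid identifications.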